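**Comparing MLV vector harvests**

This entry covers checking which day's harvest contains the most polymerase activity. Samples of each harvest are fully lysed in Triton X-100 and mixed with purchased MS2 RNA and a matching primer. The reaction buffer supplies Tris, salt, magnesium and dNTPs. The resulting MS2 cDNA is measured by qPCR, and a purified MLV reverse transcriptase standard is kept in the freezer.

Most people would start with the ordinary dNTP buffer, and that is correct here. Millimolar ATP or CTP, along with IP6, matters when melittin-permeabilized MLV copies its own genome inside the core. Released enzyme copying added MS2 RNA needs neither supplement.

1. Use the buffer as written, because no core has to function.
2. Run lysate dilutions beside the enzyme standard to establish the linear range.
3. Include a reaction without lysate to reveal background.
4. Rank the harvests by dilution-corrected activity, since this puts them on one scale.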